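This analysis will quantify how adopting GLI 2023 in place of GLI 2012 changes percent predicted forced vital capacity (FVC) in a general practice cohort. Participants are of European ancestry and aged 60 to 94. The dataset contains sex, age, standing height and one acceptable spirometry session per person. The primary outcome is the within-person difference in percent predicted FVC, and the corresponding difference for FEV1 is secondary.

We will first evaluate both equations over the observed ages and heights, separately by sex, and locate where they intersect. A uniform gain will not be assumed. GLI 2023 was refitted using group weights that do not vary with age, so changes in ancestry composition can enter its age curve, and its predictions can lie outside the 2012 range. At average height, its FVC surpasses the European value from about age 78 in women and 91 in men.

Each score will be converted as old percent predicted × old prediction / new prediction. Differences will be reported by sex and five-year age band, because an overall mean could conceal opposing shifts. We expect gains before the intersection, little change near it and losses beyond it. FEV1 will be handled identically and should be less affected.

A sensitivity analysis will use GLI 2012 Other, which requires no ancestry assignment and preserves the 2012 trajectory. GLI 2023 will remain primary, as respiratory societies recommend, with both presented wherever conclusions differ.

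Reference data are sparse at the oldest ages, and the role of weighting is unconfirmed. We will not infer which equation better represents healthy aging.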